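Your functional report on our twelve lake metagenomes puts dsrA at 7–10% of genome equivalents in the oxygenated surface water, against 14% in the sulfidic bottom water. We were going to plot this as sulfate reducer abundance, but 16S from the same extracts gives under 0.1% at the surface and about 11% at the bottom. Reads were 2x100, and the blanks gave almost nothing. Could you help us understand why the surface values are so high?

The surface values most likely include reads that our analysis wrongly counted as sulfate reducer dsrA, so please hold off plotting them. A single marker can collect enough false matches to swamp a rare pathway, even with curated references. Differences in 16S copy number or primer coverage are unlikely to explain a gap of 70-fold or more, and your blanks argue against contamination. There are three causes worth checking, in this order.

1. Reads from other genes may have been assigned to dsrA. A 100 bp read covers only 33 amino acids, and the assimilatory sulfite and nitrite reductases common in aerobes share a siroheme-binding region with DsrA. A permissive search against targets alone collects these along with chance matches. The fix is to include those families as decoys, keep only reads that match DsrA clearly better, and calibrate a bit score cutoff on simulated 100 bp reads.

2. Some reads may be real dsrA from sulfur oxidisers, which run the enzyme in reverse. This is especially plausible if the surface samples were taken near the chemocline or after mixing. Classifying reads against references labelled as oxidative or reductive separates them.

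3. The normalisation may be wrong, for example through a missing gene length correction. This is least likely because the bottom values roughly agree with 16S, and recalculating one sample from raw counts would settle it.

First count the required partners dsrB and dsrC, which should roughly match dsrA in length-corrected abundance, taxonomy and depth trend, although extra copies and relatives can inflate dsrC. Then search about 200 of the dsrA reads from each depth against a broad database such as RefSeq protein, and plot where they align on DsrA. A large excess over dsrB, or weak matches that cluster in one region or prefer other proteins, points to the first cause. Strong matches along the whole gene to sulfur oxidisers, with similar dsrB abundance, indicate the second. If that is ambiguous, assemble the reads and place the longer sequences in a DsrAB tree.

All twelve samples need the same correction, because the bottom 14% could also include false hits and sulfur oxidisers. I'd expect the surface to drop to near zero and the partners to converge. If they still disagree, report each and provisionally favour the lower, taxonomically plausible values. Label the corrected figure as reductive dsr genes per genome equivalent, or use the 16S estimates as putative sulfate reducers if you need a plot now.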